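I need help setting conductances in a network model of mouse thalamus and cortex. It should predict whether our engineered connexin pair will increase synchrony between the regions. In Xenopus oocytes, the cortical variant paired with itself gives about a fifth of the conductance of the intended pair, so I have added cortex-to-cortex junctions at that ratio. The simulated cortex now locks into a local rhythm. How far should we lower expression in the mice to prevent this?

Your expression limit depends on a conductance that may be absent in mice. Engineered connexins can self-couple in oocytes without doing so detectably in mammalian cells or animals. The evidence is too sparse to assume zero, so measure that parameter before choosing a dose.

1. Check membrane localization and screen both self-pairings and the intended pairing for fluorescent label exchange in HEK293FT cells. Include Cx36, Cx43 and known incompatible controls.
2. Record about ten cell pairs per condition in a line lacking Cx43 and Cx45. Hold at −45 mV and step one cell from −160 to +70 mV.
3. Compare currents at the largest voltage difference against untransfected knockout pairs, using multiplicity-corrected rank-sum tests.
4. Divide junctional current by the voltage difference over the range relevant to your model, and subtract background conductance.

If self-coupling is undetectable, simulate values from zero to its upper confidence limit. Proceed if the unwanted rhythm disappears throughout that range, and include same-variant controls in the mice. If appreciable self-coupling persists in mammalian cells, redesign the variant.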